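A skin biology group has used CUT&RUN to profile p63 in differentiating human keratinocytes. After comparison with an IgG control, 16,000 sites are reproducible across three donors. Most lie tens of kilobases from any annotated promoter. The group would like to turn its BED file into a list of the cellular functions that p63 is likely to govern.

The tethered nuclease cuts beside the bound protein, wherever the regulated gene may be. We can therefore write a pathway's true sites as P + L + U, where P counts promoter sites, L counts distal sites with cataloged targets, and U counts distal sites without them.

Suppose proximity identifies the right gene for a fraction q of distal sites, while recorded links succeed for a larger fraction r. In this simplified model, nearest-gene assignment recovers P + qL + qU. It loses sites that act across neighboring genes.

Accepting only documented distal links recovers P + rL. That gains (r − q)L but sacrifices qU. Because catalogs are very incomplete, U is large, and the sacrifice can erase the gain.

Using links first and proximity for the remainder recovers P + rL + qU, which exceeds both. Retaining that last term is what makes links worth using. The procedure follows.

1. Give sites within 5 kb of a transcription start to the closest gene.
2. Combine DNase hypersensitive sites and CAGE-defined enhancers from many cell types, cutting out those promoter windows.
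3. Leave the elements at their native widths. Padding to 1 kb applies links to sequence for which they were never established, and tends to worsen enrichment results.
4. Attach every target supported by direct ChIA-PET contact, correlated CAGE expression or correlated DNase signal. Merely sharing a CTCF loop adds little.
5. Send all other sites to the gene with the closest start, leaving no part of the genome unassigned.
6. Run a test such as Poly-Enrich that corrects for each gene's total assigned length, since longer territories catch more incidental sites.

This argument counts recovered signal and ignores false assignments, which multiple targets can increase. It supports a search for functions, while individual p63 targets require tighter, keratinocyte-specific support.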